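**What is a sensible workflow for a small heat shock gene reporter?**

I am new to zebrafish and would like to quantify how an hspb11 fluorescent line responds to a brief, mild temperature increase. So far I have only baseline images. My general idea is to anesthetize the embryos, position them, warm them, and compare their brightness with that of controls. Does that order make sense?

**Best answer**

Move anesthesia to the end. Warmth makes embryos twitch more, and that activity seems to be what induces this reporter, so tricaine during heating can leave you with no response at all. Let them move through one hour at 37 °C, wait 4–5 hours, and only then immobilize and image them. Divide their average trunk signal by that of unheated siblings handled identically. The mechanism is not settled, but you can test the effect in your line by including heated and unheated groups under tricaine, which should look alike.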